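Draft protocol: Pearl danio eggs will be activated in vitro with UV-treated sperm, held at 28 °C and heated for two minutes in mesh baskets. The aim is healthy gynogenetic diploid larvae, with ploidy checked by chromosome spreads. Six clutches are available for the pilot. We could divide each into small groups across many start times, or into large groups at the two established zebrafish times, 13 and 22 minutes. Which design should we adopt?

Comments: Haploids passing as diploids would be the standard worry, but the spreads cover that.

The designs differ in how finely they sample a fast sequence of events. Settings known to be effective aren't necessarily the least damaging, and extra replication at two points cannot uncover a narrow optimum elsewhere.

Large groups could therefore give you precise figures for two harsh treatments, and an unduly gloomy view of this species. That is unproven in pearl danios, but worth checking.

In zebrafish, health depends on the stage heated and can't be read from doubling rates. The best start, for unknown reasons, is near 18 minutes, in a gap of about two minutes between pronuclear fusion and first prophase. Both established times miss it, so take the first design.

1. Fix unheated eggs every two minutes from 10 to 30, extending if needed, and stain DNA and tubulin to find the end of fusion.
2. Shock siblings at two-minute spacing around that stage, and at 13 and 22 minutes.
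3. Keep all clean stalls, whether at one cell or two.
4. Select the start by normal morphology and swim bladder inflation, recording the number of eggs treated in every group.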